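When you rescue a mutant using an enhancer driver, you usually treat the driver as inert and blame incomplete rescue on missing cells, dose or timing. But a driver built from the gene's own enhancer can itself disrupt one phenotype, even in otherwise normal animals, and mask its rescue while another phenotype is fully restored.

This happens in Drosophila melanogaster with R18A01, an enhancer fragment from the receptor gene Lgr3. Larvae need Lgr3 both to shape the puparium and to perform glue spreading behavior. With Lgr3 intact and no effector present, R18A01-GAL4 at attP2 abolishes glue spreading in some animals, and R18A01-LexA at attP40 interferes more strongly. Puparium shape stays normal, so scoring shape alone misses the problem.

In Lgr3 mutants, expressing Lgr3 with R18A01-GAL4 fully restores shape but only partly restores glue spreading. An intersectional driver containing R18A01-LexA restores shape but not glue spreading.

Rescue is masked because the constructs carrying R18A01 interfere with the behavior themselves. The defect follows the fragment across activators and insertion sites, so do not count on rebuilding the driver elsewhere to remove it. Whether the extra DNA is enough, or the harm requires an activator expressed in those cells, isn't established. The advice below holds either way.

The effect is known for this fragment and this behavior. Another Lgr3 fragment, R19B09, leaves glue spreading intact at attP2. How far the problem extends to other genes' enhancers isn't established, so check yours before assuming it is harmless.

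Start by testing each driver alone beside driver-free siblings, scoring each phenotype separately, especially the one that resists rescue. This costs one extra genotype per driver. You have exposed interference if driver-only animals show a defect that their siblings lack. The test detects the problem without removing it.

To get around the interference, rescue with an unrelated enhancer that covers the candidate cells, and leave the suspect construct out of the genotype entirely. For Lgr3, use R48H10-GAL4, which shares six thoracic Lgr3-positive neurons with R18A01. Knocking down Lgr3 with it elongates puparia and abolishes glue spreading, and expressing Lgr3 with it fully restores both phenotypes in mutants. It also labels other cells, so assigning the behavior to those six neurons rests partly on expression overlap.

Let the driver-only result decide your next step. If those animals are normal for the unrescued phenotype, the usual approach is still right, and you should examine cell coverage, dose and timing. If they show the defect, switch to an overlapping driver that is harmless alone before you look for missing cells.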